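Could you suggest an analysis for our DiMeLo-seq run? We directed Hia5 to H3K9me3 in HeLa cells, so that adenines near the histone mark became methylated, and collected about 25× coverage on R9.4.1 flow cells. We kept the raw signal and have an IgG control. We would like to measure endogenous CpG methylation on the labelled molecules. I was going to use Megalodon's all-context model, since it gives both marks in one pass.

Call your CpGs with Nanopolish or nanoHiMe. Nearby 6mA shifts the current and costs Megalodon's all-context model much of its CpG accuracy, precisely on the molecules you care about. These hidden Markov model callers stay accurate, even though Nanopolish does not model 6mA.

Treat log-likelihood ratios of at least 1.5 as methylated and at most −1.5 as unmethylated, discarding the rest. Call 6mA separately in roughly 50-bp windows, preferably with nanoHiMe, then join by read and position. The evidence is limited, so check against bisulfite data within your H3K9me3 domains.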